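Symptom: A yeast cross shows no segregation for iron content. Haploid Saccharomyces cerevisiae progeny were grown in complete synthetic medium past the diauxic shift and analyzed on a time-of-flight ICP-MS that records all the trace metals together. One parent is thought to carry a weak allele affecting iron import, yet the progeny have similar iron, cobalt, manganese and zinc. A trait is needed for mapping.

Remedy: Extract the molybdenum signal. Well-fed yeast with defective high-affinity iron uptake can hold those metals steady while Mo rises. This profile comes from one screen, so first confirm it with fet3 and ftr1 deletions under your conditions. Normalize for biomass and plate, then flag progeny with high Mo, low Fe or low Cu, since either decrease can also occur. Read high Mo first as possible iron deficiency, including deficiency caused by poor copper supply. Test whether added iron or copper reverses it, and check growth on glycerol with and without supplements, because mitochondrial dysfunction is the main alternative.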